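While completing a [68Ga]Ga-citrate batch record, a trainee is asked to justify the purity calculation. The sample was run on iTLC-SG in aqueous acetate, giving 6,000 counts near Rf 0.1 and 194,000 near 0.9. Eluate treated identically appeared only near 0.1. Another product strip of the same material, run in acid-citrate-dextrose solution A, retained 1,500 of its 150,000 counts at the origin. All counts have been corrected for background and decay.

The calculation follows from tracing where each form of gallium ends up.

1. Write the activity balance. The sample contains fractions p of citrate complex, f of free gallium and c of colloid, so p + f + c = 1. The detector responds to gallium-68 equally in all three.

2. Assign them to regions. In acetate, the complex advances and colloid stays where it was spotted. Allow a share s of the free gallium to advance too. The upper region then holds a fraction U = p + sf, and the lower holds L = c + (1 − s)f.

3. Recall when s matters. On cellulose paper in aqueous acetate, free gallium can produce a slow peak around Rf 0.2 and a fast one around 0.95, underneath the product. U then exceeds the true purity by sf. The size of s is unsettled and findings vary from one laboratory to another, so you should always confirm your own system using eluate.

4. Examine the present conditions. The support is iTLC-SG, on which free gallium remains near 0.1, and the trainee's eluate did exactly that. The cause of the overlap is absent. Setting s = 0 gives U = p and L = f + c.

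5. Integrate as usual. Place the boundary on the baseline around Rf 0.5. The total is 6,000 + 194,000 = 200,000 counts, so p = 194,000 / 200,000 = 0.97.

6. Find the colloid. Acid-citrate-dextrose moves both free gallium and product to the front, leaving c = 1,500 / 150,000 = 0.01 at the origin. This strip alone cannot measure free gallium.

7. Close the balance. Since L = 0.03, f = 0.03 − 0.01 = 0.02. Colloid is already part of L, so it is not deducted from p again.

The trainee should record 97% radiochemical purity. This meets the usual requirement of more than 95%, with no adjustment or change of method.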